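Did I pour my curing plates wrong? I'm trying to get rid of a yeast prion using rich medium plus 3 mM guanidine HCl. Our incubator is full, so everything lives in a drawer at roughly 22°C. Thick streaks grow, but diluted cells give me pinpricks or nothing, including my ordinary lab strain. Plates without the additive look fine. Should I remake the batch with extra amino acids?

Borrow some space at 30°C before remaking anything. Put diluted wild type on your existing plates there. If it grows normally, the likely culprit is the drawer: 3 mM guanidine can be strongly inhibitory around 22°C, and sparse cells fare worse than streaks. Supplements won't fix it, as even prototrophs are affected. It also isn't evidence that your cells need Hsp104.

If your strain is happy at 30°C, simply cure it there.

If you must stay cooler, use the warmest steady temperature you can and spot dilutions of both strains on 0, 0.5, 1, 2 and 3 mM. I can't give you a cutoff or a reliable cold dose, because the evidence amounts to qualitative plating of a few strains. Compare sizes on one day, keep the plates for latecomers, and use the most drug that still dependably gives single colonies.

Less drug may cure poorly, so take a prion reporter through single-colony passages and score it on plain medium against an untreated sample. If growth and curing never coincide, briefly express dominant-negative Hsp104.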